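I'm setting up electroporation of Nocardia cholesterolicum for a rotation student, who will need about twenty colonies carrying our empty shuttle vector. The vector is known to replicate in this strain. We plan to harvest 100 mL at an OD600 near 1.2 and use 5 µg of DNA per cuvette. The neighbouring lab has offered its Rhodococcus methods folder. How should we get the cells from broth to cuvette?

Host range is what people generally fret about, but your vector has already cleared that hurdle.

Be careful with the folder, though. Close kinship doesn't guarantee that two organisms will stay in suspension under the same treatment, and a step that looks like mere good housekeeping can make one of them aggregate. Aggregates probably shelter cells from both the DNA and an even pulse.

The folder will almost certainly tell you to keep everything ice-cold. Your student could then fall far short of twenty colonies, and spend the rotation adjusting voltages when the trouble arose at the centrifuge.

N. cholesterolicum is prone to clumping and poor transformation after cold washes, and gives considerably more transformants after room-temperature ones, though only one strain has been examined. Take the culture straight from the shaker and pellet it at 2,400 × g for 10 minutes at 15 °C. Wash three times with room-temperature deionized water and once with room-temperature 10% glycerol; 50 mL each time is reasonable. Take the cells up in 0.75 mL of 10% glycerol, ice them, and use them right away. Have the student examine each resuspension, and if clumps persist and yields are low, compare wash temperatures on a split culture before touching the pulse settings.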